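Reporter assays are built to tell us whether a protein can switch on a gene. Given only its short DNA repeat, a mutant of the tumour protein EWS/FLI seems almost unable to. Given the whole promoter around that repeat, it performs as well as the unmutated protein, perhaps because nearby factors assist.

Reconstitution asks whether known components suffice for a task. Artificial vesicles containing the bacterial Tat export proteins, phospholipids and an energy source transport next to nothing. They begin to work when MPIase, a glycolipid of the natural membrane, is put back.

Thus a minimal test can hide an ability that is evident in fuller surroundings.

Exercise

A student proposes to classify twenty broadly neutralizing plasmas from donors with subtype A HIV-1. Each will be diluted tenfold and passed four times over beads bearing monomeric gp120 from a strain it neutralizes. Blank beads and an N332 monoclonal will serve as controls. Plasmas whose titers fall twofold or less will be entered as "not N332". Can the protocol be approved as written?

Solution

The protocol excludes a target because one extracted part fails to bind. Like the bare repeat and the artificial vesicle, gp120 contains the obvious ingredients without their usual context, which here is the viral trimer. Plasma antibodies may prefer that trimer, or need glycans that the recombinant protein lacks; which matters is unknown. The monoclonal shows only that the beads capture that monoclonal. Every control could therefore pass while true N332 responses were entered as negative.

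The protocol needs amending, since a small drop after gp120 adsorption leaves the N332 supersite a candidate. With no identified component to restore, the student should ask the question on intact Env. All twenty plasmas should be titrated on single and double supersite glycan knockout pseudoviruses and their parents, preferably across subtypes. Losses in more than three backgrounds should override a negative adsorption. Because experience differs among laboratories, the student should also record, for each plasma, whether the two methods agree.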